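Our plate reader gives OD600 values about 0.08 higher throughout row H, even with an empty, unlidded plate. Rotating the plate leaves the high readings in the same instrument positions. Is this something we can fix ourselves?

Quite possibly, because the likeliest cause is dust or dried splash on the optics serving row H. Many readers have a separate light channel for each row, so one dirty lens produces just this pattern.

Switch off and unplug the reader, then inspect whatever optics the manual allows you to reach, above and below the plate path. Use a hand blower first, followed by lens tissue dampened with distilled water for dried medium, then 70% ethanol if permitted. While there, check for tape or debris on the carrier and make sure the plate sits flat. Let everything dry, restart, run the self-test and reread the empty plate. Row H should match the others within about 0.01.

If it doesn't, the beam may be clipping the well edges, which becomes the main suspect if your reader has only one scanning channel. Check the plate definition in the software and, if allowed, read with no plate. An offset that disappears points to positioning, while one that remains suggests an obstruction or a failing channel. Internal optics and carrier realignment need a service engineer, so send them both sets of readings.

Meanwhile, leave row H unused. If you need it, subtract each well's own blank, after checking with a dye dilution series that the offset stays constant across your OD range.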